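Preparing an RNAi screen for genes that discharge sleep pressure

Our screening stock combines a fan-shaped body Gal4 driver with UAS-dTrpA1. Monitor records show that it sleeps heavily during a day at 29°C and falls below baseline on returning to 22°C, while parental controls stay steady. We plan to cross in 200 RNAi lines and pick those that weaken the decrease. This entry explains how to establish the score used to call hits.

1. Validate the decrease before screening. Many brain drivers also label the ventral nerve cord, which may cause the drop even when brain neurons induce sleep. Hits could then be unrelated to sleep pressure, and parental controls would not warn you.
2. Prepare driver > dTrpA1 flies and both parental controls, each with and without tsh-Gal80, which represses Gal4 in the cord.
3. Image GFP at identical settings. Cord signal must disappear and target signal remain, because targets expressing tsh make this test unsuitable.
4. Run everything together through baseline, 24 hours at 29°C and a full recovery day. Keep sex and lighting unchanged, since both affect the phenotypes.
5. For each phase, calculate (experimental sleep − its baseline) − (control sleep − its baseline). Test the Gal80 interaction directly, because lost significance does not establish a change.
6. If induction stays comparable but the drop vanishes, abandon this score. If both vanish, neither belongs to the target alone. If both survive, screen with Gal80 present, treating homeostasis as unproven.

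This separation is known from only one driver, so let your own pilot decide.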